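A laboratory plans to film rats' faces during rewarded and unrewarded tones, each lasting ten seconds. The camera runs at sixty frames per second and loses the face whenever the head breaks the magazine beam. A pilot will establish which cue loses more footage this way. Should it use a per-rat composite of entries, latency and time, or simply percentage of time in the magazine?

Using one measure for a varied behaviour invites caution, since variants outside its reach go unrecorded. The protein antithrombin, for example, binds only some arrangements of a sugar modification, so lost binding can be misread as total loss. Similarly, magazine time understates learning in rats that discriminate through earlier or more frequent visits.

That error requires time to be standing in for learning. Here, occupancy itself is what spoils the footage. Five one-second visits hide as many frames as one five-second stay, whatever the rat knows, and mixing in entries or latency would only blur the answer. Use percentage of time in the magazine, average it by rat and cue, and compare the cues directly.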